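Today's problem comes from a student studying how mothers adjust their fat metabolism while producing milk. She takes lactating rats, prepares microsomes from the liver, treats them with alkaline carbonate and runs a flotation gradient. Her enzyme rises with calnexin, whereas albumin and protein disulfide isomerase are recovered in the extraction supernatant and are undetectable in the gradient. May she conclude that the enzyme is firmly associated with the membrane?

Patterns like this arise because high pH opens sealed microsomes, spilling their contents and removing many loosely attached proteins. The membranes then rise through dense sucrose, carrying whatever remains with them. The interpretation depends on the vesicles having really emptied.

You may remember where that assumption fails. Organelles from lactating mammary gland are crowded with casein, and carbonate leaves some of their luminal protein to float along with the membranes. There you would switch to saponin at pH 7.4, with EDTA, NaCl, DTT and a little Tween 20 to disperse the micelles.

Now look at which organ she took. The animals are lactating, but these are liver microsomes, and liver does not fill its secretory pathway with casein. Both of her soluble markers have also left, just as they should. Carbonate has done its job, so the answer is yes. She can describe the enzyme as firmly membrane-associated and carry on with her usual protocol. If she next wants to know which side it faces, she can do a protease protection assay.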